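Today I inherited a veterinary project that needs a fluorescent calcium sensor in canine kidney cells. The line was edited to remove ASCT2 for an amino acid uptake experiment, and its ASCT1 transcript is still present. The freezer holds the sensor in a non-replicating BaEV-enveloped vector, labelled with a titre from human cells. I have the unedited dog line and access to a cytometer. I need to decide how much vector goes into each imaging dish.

Most people would double the usual volume and count on ASCT1, since it is a listed receptor. But the number on the tube mostly describes human ASCT2. In human cells, relying on ASCT1 alone can cost a thousandfold in effective titre, even while fusion looks healthy. Doubling would barely touch such a loss.

I cannot transfer that penalty to dog cells either. Mouse ASCT1 works well for BaEV, the evidence is limited, and I have no entry data for the canine protein.

I will therefore put a tenfold dilution series on the edited and unedited lines, with untreated wells and, ideally, a double knockout to reveal background. I will count about 100 positives per informative dose and subtract background to get f. Then r = −ln(1 − f)/MOI tells me what fraction of the labelled titre works here.

For 30% positive cells, I need an MOI of about 0.36/r. If that lies beyond my tested doses, I will order the sensor with VSV-G, since the imaging does not depend on the envelope.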